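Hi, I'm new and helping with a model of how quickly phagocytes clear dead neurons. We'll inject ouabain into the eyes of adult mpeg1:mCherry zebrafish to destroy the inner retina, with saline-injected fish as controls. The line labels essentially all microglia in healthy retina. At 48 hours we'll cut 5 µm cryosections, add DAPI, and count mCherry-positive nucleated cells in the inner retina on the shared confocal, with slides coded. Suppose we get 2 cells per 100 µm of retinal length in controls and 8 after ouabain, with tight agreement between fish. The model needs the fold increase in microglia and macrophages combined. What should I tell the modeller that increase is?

The measured ratio is 8 divided by 2, or fourfold. For that to represent all microglia and macrophages, a cell must have the same chance of being counted in both groups.

In control retina, the relevant cells are resident microglia, and essentially all are labelled. After ouabain, the population can also include cells recently recruited from the blood and surrounding tissues. To be counted, each newcomer must have activated the mpeg1 transgene and accumulated enough mature mCherry by 48 hours. Labelling in healthy retina establishes neither condition. A recently arrived monocyte could already be engulfing neurons while appearing only as one more DAPI nucleus among the debris. This loss would fall mainly on the injured group and would lower the ratio. Tight agreement between fish cannot exclude it, since every fish would share the bias.

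Sectioning comes next. Activated cells are larger and rounder, but requiring a nucleus largely removes the advantage of a larger cell body in a 5 µm slice. Engulfed neuronal nuclei are usually condensed and distinguishable from the phagocyte's own. Swelling or thinning of the layers matters little when counts are expressed per retinal length. Saline controls account for the injection, and coding limits scoring bias.

The remaining gap is therefore cell identity, and its size cannot be calculated from the mCherry counts. For illustration, if only half the phagocytes in injured retina were labelled, the true increase would be eightfold. An independent leukocyte marker would reveal the missing cells, provided neutrophils were excluded.

Report fourfold for mCherry-positive cells only, and as a probable lower bound on the combined increase. Unlabelled recruits are a substantial but unproven risk. Before fixing the model parameter, stain adjacent sections from both groups for L-plastin and the neutrophil marker Mpx, and supply the ratio of L-plastin-positive, Mpx-negative nucleated cells.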